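Cell biologists fuse tags to Parkin to follow the enzyme onto damaged mitochondria. Its accumulation there normally requires its own catalytic activity. With a tag that self-associates, however, even a catalytically dead mutant accumulates, probably because each docked molecule brings others with it. A handle added for observation has changed the behaviour under study.

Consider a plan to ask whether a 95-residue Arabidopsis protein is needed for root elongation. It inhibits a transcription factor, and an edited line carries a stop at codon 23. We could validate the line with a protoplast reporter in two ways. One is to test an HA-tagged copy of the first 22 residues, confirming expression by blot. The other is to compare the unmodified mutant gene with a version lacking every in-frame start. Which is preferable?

The first option, like the Parkin experiment, lets a fusion speak for the molecule of interest. HA isn't expected to cluster its carrier, but nine residues added to 22 could disturb folding or cover a binding surface. Where Parkin gains a behaviour, this peptide might lose one, and a band would show only that the fusion accumulates. Normal roots would then be taken to mean that the protein is unnecessary, when its remnant might be doing the work.

This is untested for the plant protein, but a similarly short piece of another inhibitor apparently keeps full activity and loses it with even a small tag. Choosing a smaller label, as one would for Parkin, is therefore no safeguard.

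Take the second option. Include wild type and empty vector, keep the transcripts nearly identical, and calculate (null − mutant)/(null − wild type) from normalized signals. Zero indicates lost inhibition, and one indicates full retention. Measure roots in plants that make no peptide, and if only those are defective, test for rescue by the untagged fragment.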